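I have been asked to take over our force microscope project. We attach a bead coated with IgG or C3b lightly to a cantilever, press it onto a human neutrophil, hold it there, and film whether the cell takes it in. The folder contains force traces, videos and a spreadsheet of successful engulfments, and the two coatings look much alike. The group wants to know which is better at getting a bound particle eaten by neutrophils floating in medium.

Every contact in that spreadsheet was imposed by us. With micropipette delivery, C3b and IgG can look identical, although in suspension many bound C3b beads stay outside while most IgG beads go in. Longer, firmer contact or handling may be responsible. That cause is unproven, but our cantilever shares those features, so I cannot trust its tie. I will keep the traces for mechanics and get the ranking from cells that meet beads freely.

First I need beads covalently labeled with an Atto647 oligonucleotide and then coated at matched opsonin densities, plus an uncoated batch. FITC, which escapes the quencher, can track total association.

I will shake about ten beads per cell in serum-free medium at 37°C, starting with 10–25 minutes. The coating needs titrating to below the uptake plateau, or I could get another false tie.

Then I will chill each sample and divide it. One half gets buffer, and the other gets the complementary oligonucleotide carrying BlackBerry Quencher at 1 µM final, which darkens exposed beads. After ten minutes on ice, I will fix both.

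On the cytometer I will collect cells and free beads together in separate gates. Quenched over unquenched free-bead fluorescence gives r, which should be near zero. With Q and U as the background-subtracted Atto647 means of all neutrophils with and without quencher, the fraction inside is (Q/U − r)/(1 − r), provided uptake leaves brightness unchanged. That is what I will compare within each donor. Percent positive would mislead me, since one swallowed bead keeps a cell lit.

I will confirm location by confocal microscopy. Independently, I will settle cells on density-matched coverslips for 30 minutes and score adhesion and spreading separately, counting cells that never start.

Any comparison with the cantilever needs matching bead size, temperature, antibody source and cell isolation. I have no conversion factor, and my ranking may not extend to microbes.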